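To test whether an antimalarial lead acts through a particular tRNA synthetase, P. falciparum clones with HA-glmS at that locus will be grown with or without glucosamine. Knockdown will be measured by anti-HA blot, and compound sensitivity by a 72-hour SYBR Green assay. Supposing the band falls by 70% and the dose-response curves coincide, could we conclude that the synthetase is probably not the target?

Both curves come from edited cells, and nothing ties either to the natural state. Editing can change a gene's output, so less than before need not mean scarce.

Sensitisation is expected when the target becomes limiting. HA-glmS insertion alone can raise expression, for reasons unresolved, though this locus may behave differently. From a 2.5-fold baseline, your treated parasites would keep 75% of the normal enzyme, perhaps too much for a clear shift. You could discard the true target. Before drawing that conclusion:

1. Include the unmodified parent, with and without glucosamine.
2. Measure the synthetase in all four arms by native antibody or targeted mass spectrometry, using three stage-matched biological replicates.
3. Run dose-response curves in every arm, and compare both sensitivity and enzyme level with the untreated parent.
4. If treated clones retain nearly parental levels, call the result inconclusive and repeat with stronger depletion.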